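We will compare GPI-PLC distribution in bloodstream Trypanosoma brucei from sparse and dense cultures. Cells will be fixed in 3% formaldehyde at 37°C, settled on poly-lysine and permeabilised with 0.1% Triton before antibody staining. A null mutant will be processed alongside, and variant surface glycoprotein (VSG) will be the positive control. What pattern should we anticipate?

Most reviewers would ask about antibody specificity, but your null mutant covers that. My concern is that you cross-link a crowded layer before asking a probe to pass through it. Molecules enclosed by their neighbours tend to go uncounted. Aggregated proteins, for instance, can seem to lack their lipid anchor in a detergent separation, probably because it is buried inside the clump.

Here the neighbours are VSG molecules, and I expect both cultures to look as dark as the null. VSG itself will stain, so you could wrongly blame the GPI-PLC antibody and discard it.

Warm fixation eliminates GPI-PLC staining, apparently by fastening the coat over it, and Triton removes lipid without undoing cross-links. Please revise the protocol so that chilling and washing precede fixation. Add five volumes of ice-cold buffer with 10 mM glucose, centrifuge at 4°C, wash cold, and fix in 3% paraformaldehyde for 10 minutes at 0°C. With that preparation, look for a patchy line along the flagellum that is missing from the null.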